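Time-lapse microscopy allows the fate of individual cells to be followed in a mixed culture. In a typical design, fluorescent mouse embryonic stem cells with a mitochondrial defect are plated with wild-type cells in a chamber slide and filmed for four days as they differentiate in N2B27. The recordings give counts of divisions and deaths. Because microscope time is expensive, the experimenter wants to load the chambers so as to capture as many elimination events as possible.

Load the chambers sparsely, and gain events by filming more fields. A packed field offers more contacts, yet tends to keep defective cells alive. Their survival depends on ATF4, a stress response factor induced by amino acid shortage. Wild-type neighbours appear to make them take up more L-proline, which lowers ATF4 and kills them. A crowded chamber probably uses up the proline that this requires.

Begin near 20,000 total cells/cm², which means 10,000 of each genotype in a 1 cm² chamber. Prepare monocultures at the same total density. Supply a fixed volume of medium with about 0.2 mM proline, and change it daily even if acquisition must pause. Concentrate the imaging on days three and four.

Divide final by seeded mutant numbers to obtain fold expansion. Elimination is 1 − (expansion in the mixture / expansion alone).

Evidence for the density effect is narrow, and laboratories differ in what they find. Before booking a long session, therefore, try half and double the starting density, and keep whichever of the three gives most elimination with healthy monocultures.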